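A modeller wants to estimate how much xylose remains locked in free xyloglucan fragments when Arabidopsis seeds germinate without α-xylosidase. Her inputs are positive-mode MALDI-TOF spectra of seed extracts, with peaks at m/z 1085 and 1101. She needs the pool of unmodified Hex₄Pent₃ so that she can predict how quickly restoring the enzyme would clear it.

Check 1101 by negative-mode LC-MS/MS before adding it to the pool, because these seeds can contain substantial oxidized sugar.

MALDI measures sugar plus metal. Starting from 1085.338, exchanging sodium for potassium adds 38.964 − 22.990 = 15.974 Da, whereas oxygen adds 15.995. Separating them requires resolving power of 1101/0.021, above 50,000 and beyond routine TOF.

Deprotonated ions contain no metal, so only oxidation shifts 1061.341 to 1077.336. If the reducing end carries that oxygen, its cross-ring loss becomes 120 + 16 = 136 Da, giving 941. Model the forms separately, calibrating with standards.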